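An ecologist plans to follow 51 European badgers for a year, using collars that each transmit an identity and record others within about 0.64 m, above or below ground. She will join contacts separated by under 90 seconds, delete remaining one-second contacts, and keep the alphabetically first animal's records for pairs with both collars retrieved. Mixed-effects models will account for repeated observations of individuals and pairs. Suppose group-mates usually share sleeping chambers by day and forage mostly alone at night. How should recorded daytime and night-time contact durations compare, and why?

A proximity collar logs a contact for as long as another collar stays in range, and 0.64 m is less than a badger's body length. Animals curled up together can remain that close for hours, and joining records across gaps under 90 seconds repairs many of the breaks caused by shifting posture. Solitary foragers come that close only briefly, when passing, grooming or meeting at the sett.

Two collars will not record an encounter identically, because sensitivity and antenna orientation vary. Could keeping just one animal's records therefore decide the result? The chosen collars would have to favour one time of day strongly, but alphabetical order is unrelated to collar performance, and the same collar supplies a pair's day and night records. Discrepancies of seconds or minutes are also small beside hours of shared sleep.

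Daytime contacts between group-mates should therefore be much longer, both per encounter and in total, because the badgers are resting together underground. Night-time contacts should mostly be short.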